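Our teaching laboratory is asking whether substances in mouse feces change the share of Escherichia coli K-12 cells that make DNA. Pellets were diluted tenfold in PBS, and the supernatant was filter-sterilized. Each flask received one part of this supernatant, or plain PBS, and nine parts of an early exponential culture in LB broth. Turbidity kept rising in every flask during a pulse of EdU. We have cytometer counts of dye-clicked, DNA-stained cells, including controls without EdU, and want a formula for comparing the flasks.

Start from how a cell becomes positive. It must synthesize DNA during the pulse and incorporate enough EdU to be detected. Call the fraction that does both f. Other cells cross the gate through background fluorescence with probability b, which the clicked no-EdU control measures. With P positives among N DNA-stained cells, we expect

P/N = f + (1 − f)b.

Rearranging gives f = (P/N − b)/(1 − b), which is close to P/N − b when background is small.

The medium enters through f. If fecal bacteria are given only buffer-diluted fecal supernatant, f falls to almost zero, probably because that liquid cannot sustain replication. The counts then reveal little, and the experiment needs repeating with half broth.

Here, each flask is nine-tenths LB culture, and rising turbidity confirms growth. The medium therefore needs no adjustment. Calculate P/N − b for every flask as usual, and compare supernatant with PBS across replicates. Any difference describes the extract's effect on labeling of this strain in LB.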